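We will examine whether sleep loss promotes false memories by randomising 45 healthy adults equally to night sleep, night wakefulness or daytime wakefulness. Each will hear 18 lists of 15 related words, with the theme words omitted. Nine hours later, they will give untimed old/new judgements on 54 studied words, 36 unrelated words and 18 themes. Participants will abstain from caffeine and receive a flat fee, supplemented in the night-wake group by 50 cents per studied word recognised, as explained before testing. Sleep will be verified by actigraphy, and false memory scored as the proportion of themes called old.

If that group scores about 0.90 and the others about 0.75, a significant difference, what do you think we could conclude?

Calling a theme old depends on both memory and willingness to say yes. Only the night-wake group earns money for recognising studied words, and false alarms cost nothing, so answering old to everything secures the full $27. That encourages guessing, especially on familiar-feeling themes, and could readily lift 0.75 to 0.90 with memory unchanged. More false alarms to unrelated words would support this explanation, but correcting for them cannot cleanly separate payment from sleep loss, because the two always occur together.

We could conclude that this group endorsed more themes, but not that sleep loss promotes false memories. That requires running the study with identical incentives in all groups.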